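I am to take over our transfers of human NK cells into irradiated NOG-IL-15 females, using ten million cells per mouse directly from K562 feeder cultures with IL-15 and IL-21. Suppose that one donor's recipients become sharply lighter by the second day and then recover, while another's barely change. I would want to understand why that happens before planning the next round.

That transient loss comes from injecting cells fresh out of stimulation, and irradiation aggravates it. The mediator is unproven. Unrested cells put human interferon-gamma into plasma, but it might merely mark activation. The donor difference is unexplained too. I can act anyway, because washing and resting prevents the loss and preserves engraftment. Since labs' findings differ, I'll compare rested and unrested cells from the harsher donor, tracking weight and blood counts. Unless resting fails, I'll wash every culture and withhold all cytokines for its last two days.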